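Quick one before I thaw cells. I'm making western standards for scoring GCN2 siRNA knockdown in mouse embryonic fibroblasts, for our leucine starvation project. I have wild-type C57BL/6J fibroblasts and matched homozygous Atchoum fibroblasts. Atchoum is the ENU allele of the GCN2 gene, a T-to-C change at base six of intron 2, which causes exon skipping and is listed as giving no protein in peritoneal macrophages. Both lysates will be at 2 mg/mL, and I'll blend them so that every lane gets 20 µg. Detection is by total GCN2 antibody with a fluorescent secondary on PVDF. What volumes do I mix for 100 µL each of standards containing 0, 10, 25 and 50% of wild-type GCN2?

Blending works when one lysate contains the target and the other contains none, so the thing to examine is how firmly we know that Atchoum fibroblasts supply a zero. Their mutation leaves the coding sequence intact and changes the sixth base of an intron. That position helps the splice site get recognized, but it is less critical than the first two bases, and some transcripts may still splice correctly. How many can depend on cell type. Undetectable protein in macrophages therefore does not establish absence in fibroblasts. A skipped transcript might also yield a slightly shorter protein that a total GCN2 antibody recognizes.

Suppose, just for illustration, that the mutant cells retain 20% of the normal signal. Your 0, 10, 25 and 50% standards would really contain 20, 28, 40 and 60%. They would still form a beautiful straight line, because they all share the same diluent, and you could mistake the band in the zero lane for antibody background. A sample with 28% remaining would then be scored as a 90% knockdown.

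Diluting wild-type lysate in buffer avoids that assumption. The cost is that the standards carry less total protein than your samples, which can alter transfer somewhat. For a large, fairly scarce protein detected by fluorescence, that is usually a modest error, and preferable to an unknown offset just where knockdowns are scored. It does mean that dividing each standard by its own loading control would cancel the dilution you made.

Leave Atchoum out, since residual GCN2 is a real risk, though unproven. For 0, 10, 25 and 50%, mix 0, 10, 25 and 50 µL of wild-type lysate with 100, 90, 75 and 50 µL of lysis buffer. Load 10 µL of each, with undiluted wild type as 100%, accepting less than 20 µg in the diluted lanes. Apply loading correction only to the full 20 µg lanes.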